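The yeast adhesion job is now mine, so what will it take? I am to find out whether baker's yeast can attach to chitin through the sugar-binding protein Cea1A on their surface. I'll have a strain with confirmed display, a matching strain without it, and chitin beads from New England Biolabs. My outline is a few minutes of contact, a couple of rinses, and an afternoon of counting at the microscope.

A rushed run would have me calling a working protein inactive. Over such short contact, Cea1A yeast show no specific binding to these beads straight from the bottle, although they bind well once chitinase has partly digested them.

So bead preparation comes first. I'll hold some back and treat the rest with Trichoderma viride endo- and exochitinases. My opening guess is 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes. After rinsing off freed sugars, I'll test both strains on every batch with 10 mM CaCl₂ present. I'll score cells per bead in ten fields, ignoring cells stuck only to each other.

My benchmate asks, "How much would you bet on that, and what if the beads are still empty?"

I trust digestion for this pairing of cells and beads, but my particular settings could miss. Empty beads would send me to other doses and times, and to checks of display, calcium and binding to a defined N-acetylglucosamine ligand, before I reported a negative. I'm ordering the enzyme today.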